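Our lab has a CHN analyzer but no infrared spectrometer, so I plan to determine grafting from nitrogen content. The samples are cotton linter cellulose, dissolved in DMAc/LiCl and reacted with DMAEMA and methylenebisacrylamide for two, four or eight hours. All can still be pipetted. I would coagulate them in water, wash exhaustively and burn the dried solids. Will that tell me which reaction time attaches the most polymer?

It will need one extra stage before coagulation. Combustion counts nitrogen wherever it sits, including in crosslinked PDMAEMA particles that formed alongside the cellulose. Water locks these inside your solid, and exhaustive washing cannot dissolve them. They may account for most of the apparent graft.

Fortunately, particles of some 30 µm are easy to remove from the liquid. Hold back a little of each sample, and mix the rest with four volumes of water-free DMAc/LiCl (about 6.6 wt% salt). Give it 10 minutes at 1,450 × g, retain the sediment, and run the liquid through 10–16 µm sintered glass. Coagulate that filtrate in excess water.

Soak all fractions for about five days, renewing the water every second day, and vacuum-dry to constant weight. Residual DMAc contains nitrogen too, so include a cellulose-only control.

Compare reaction times by the nitrogen in the filtrate solids, and list sediment masses separately. The size of the bias in CHN data is uncertain, but your held-back portions will show it. Remaining nitrogen could still include fine gel or trapped chains, so it does not establish covalent attachment.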